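# Enzyme lots and resistant starch in flour

In uncooked wheat wholemeal assayed by the 16-hour digestion (Megazyme K-RSTAR), changing only the pancreatic α-amylase lot can double measured resistant starch, even at the same labelled activity. Meanwhile, kit controls and purified high-amylose bread wheat starch can stay essentially unchanged. If you pool results because the controls pass, you can mistake a change of lot for a difference between flours. Think of the enzyme lot whenever you compare flours across kits, seasons or laboratories.

## Why it happens

Since purified starch can escape the shift, the composition or structure of wholemeal probably hinders digestion by some lots, leaving extra starch to be counted as resistant. One possibility is an inhibitor in the flour. Another is that lots differ in true amylase activity or side activities, which could matter most where starch is enclosed in flour particles.

## What to do

1. Record the α-amylase lot and reserve enough for the whole comparison. This removes the lot difference, but does not establish that the absolute values are accurate.
2. Include a reference wholemeal alongside the kit controls in every run.
3. Before switching lots or pooling their results, take a well-mixed sample of each kind of wholemeal you will compare. Run these and one kit control in triplicate with both lots, keeping everything else the same.
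   - If a flour shifts but the kit control does not, the control is missing a lot effect. Do not pool the results.
   - If both shift, suspect general enzyme strength or preparation, and do not pool.
   - If neither shifts, the lots are comparable for that flour, within the precision of your test.
4. If an exact fold difference matters, measure it with two lots and claim only what both support. The shift may vary between flours, so check that they shift alike before applying a common correction.

## How far it reaches

Twofold is a shift that can happen, so treat it as neither typical nor an upper limit. Don't assume that the effect carries over to white flour, other cereals, cooked foods, other suppliers or other digestion times. Check first with step 3.

## When the usual approach is right

A single lot is enough to detect a large contrast. High-amylose wheat reads several times higher than its normal counterpart within a lot, even when lots disagree on the values.

## The decision

Compare wholemeal results directly when they share a lot, or when the lots agree on each kind of wholemeal being compared. Otherwise, reassay the flours together with one lot, even if every kit control passed.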